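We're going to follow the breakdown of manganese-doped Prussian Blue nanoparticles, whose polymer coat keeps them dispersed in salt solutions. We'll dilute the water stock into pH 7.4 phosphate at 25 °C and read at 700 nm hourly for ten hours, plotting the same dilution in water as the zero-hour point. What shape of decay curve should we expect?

Aggregation would be most people's first concern, but your coat covers that. Notice instead that your first interval includes a change of medium as well as elapsed time. When fast and slow processes feed one readout, either can be mistaken for more of the other. In sodium channel recordings, a slow persistent current can be scored as a brief resurgent one unless they are separated in time.

I suspect you would see a steep first-hour fall, then a gentler slope, and wrongly infer a fragile subpopulation. Undoped, albumin-coated particles entering pH 7.4 show a reversible blue shift and lose about 20% of their absorbance within seconds, without decomposing. Your material's step needs measuring.

Read repeatedly during the first few minutes. Also return a fresh aliquot to the stock's pH, correcting for added volume: its spectrum should recover if the shift is reversible. Use a reading in buffer within a minute of mixing as 100%, extrapolating the buffer readings back to mixing if they are falling quickly.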